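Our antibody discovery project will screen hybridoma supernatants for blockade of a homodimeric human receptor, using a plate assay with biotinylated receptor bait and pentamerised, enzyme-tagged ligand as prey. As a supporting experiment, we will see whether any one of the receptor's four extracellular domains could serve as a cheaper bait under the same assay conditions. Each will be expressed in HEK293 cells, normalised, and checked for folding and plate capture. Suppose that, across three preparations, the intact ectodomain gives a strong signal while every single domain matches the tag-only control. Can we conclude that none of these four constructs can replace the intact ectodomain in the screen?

The conclusion requires that the assay worked, that each construct had a fair test, and that failure in this test implies failure as a screening bait.

The strong signal from the intact ectodomain shows that the ligand, enzyme and detection steps were functional. Poor expression, misfolding or inadequate biotinylation could each produce a misleading negative, but normalisation and the folding and capture checks, provided they are passed, address those possibilities. HEK293 expression supplies mammalian processing, and agreement across three preparations makes a bad batch implausible.

The most vulnerable assumption is that an isolated domain would reveal any ligand contact it makes. The binding site might span two domains, or require a receptor dimer that forms through another part of the ectodomain. A small domain might also sit too close to the plate for the pentamer to reach it. A properly folded, well captured domain could therefore carry most of the binding surface and still give no signal.

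That would undermine a claim that none of the domains participates in binding. The proposed claim, however, concerns only these four constructs under these assay conditions, and each of those mechanisms would operate equally in the screen. A blocking assay needs a binding signal for antibodies to reduce, and a bait indistinguishable from the tag-only control provides none, whatever the reason. Weak binding below the detection limit would be just as unusable, particularly as the prey already has the benefit of pentameric avidity. A dimerised domain, a longer linker or a two-domain fragment might work, but each would be a different construct.

On the supposed results, there is no material risk in concluding that none of the four constructs can replace the intact ectodomain in this assay, and the screen should proceed with the intact bait.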